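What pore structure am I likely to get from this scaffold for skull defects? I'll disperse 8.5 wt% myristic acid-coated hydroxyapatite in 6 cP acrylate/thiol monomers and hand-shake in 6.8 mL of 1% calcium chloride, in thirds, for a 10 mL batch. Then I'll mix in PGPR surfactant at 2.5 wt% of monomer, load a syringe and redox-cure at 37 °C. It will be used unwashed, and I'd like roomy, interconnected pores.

Look at what is left for your second stabilizer to do when it goes in: every droplet has already been made and covered. Where two materials share an interface and one attaches almost irreversibly, the mixture remembers its history, and an ingredient list alone won't predict the structure.

Your particles get there first, and on their own they give closed pores around 100 µm across. PGPR is supposed to open them, but at this dose probably too little gets through the shells. You may well obtain a smooth, stable emulsion that cures into isolated cavities, with nothing in the syringe to warn you.

Instead, mix the PGPR with an equal mass of thiol borrowed from your formulation. Shake in the first two water portions in 25-second bursts, add that mixture, and only then shake in the last 2.3 mL or so, which is thought to supply fresh interface. Don't put the PGPR in with the particles, where it can prevent a stable emulsion, and stay with hand shaking, since a centrifugal mixer may fail. Hope for modest interconnection at this particle loading. Other groups have had mixed success, so cure your original sequence alongside at the same dose, fracture both, and check for windows by electron microscopy.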